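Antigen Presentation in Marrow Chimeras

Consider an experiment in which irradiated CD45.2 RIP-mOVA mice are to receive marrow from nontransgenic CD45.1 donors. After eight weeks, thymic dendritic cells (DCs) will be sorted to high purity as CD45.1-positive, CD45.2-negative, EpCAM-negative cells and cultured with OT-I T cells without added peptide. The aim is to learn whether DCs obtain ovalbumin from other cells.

The interpretation depends on whether the DCs could make ovalbumin. In intact RIP-mOVA mice that possibility is open, since routine RT-qPCR detects Ova transcripts in several kinds of medullary antigen-presenting cell. Here, however, the sorted DCs descend from nontransgenic marrow and have no Ova gene to express, so their transcripts need no investigation. Run the usual proliferation assay, with DCs from nontransgenic hosts as the negative control. If donor DCs from RIP-mOVA hosts stimulate OT-I cells above that background, conclude that they acquired antigen from the host.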